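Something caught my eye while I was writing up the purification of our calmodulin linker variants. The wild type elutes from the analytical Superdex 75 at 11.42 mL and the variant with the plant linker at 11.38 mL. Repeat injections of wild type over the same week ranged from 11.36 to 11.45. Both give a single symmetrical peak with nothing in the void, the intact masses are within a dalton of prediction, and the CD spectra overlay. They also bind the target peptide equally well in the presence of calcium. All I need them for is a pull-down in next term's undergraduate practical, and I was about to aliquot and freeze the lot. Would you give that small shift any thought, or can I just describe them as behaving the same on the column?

You can describe them as behaving the same. The 0.04 mL difference is smaller than the 0.09 mL spread of your wild-type injections, and the variant falls inside that range. With matching CD spectra, correct masses and equal peptide binding, there is nothing to chase.

For the write-up, you could say, "Both proteins eluted as single symmetrical peaks at volumes indistinguishable within run-to-run variation (wild type, 11.42 mL; variant, 11.38 mL; wild-type repeats, 11.36 to 11.45 mL)."

Go ahead and snap-freeze them in single-session aliquots, with a few spares, and store them at -80 °C. Calmodulin tolerates freezing well. Note on the box whether the buffer contains calcium or a chelator, so whoever sets up the practical can make sure calcium is in excess during binding.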